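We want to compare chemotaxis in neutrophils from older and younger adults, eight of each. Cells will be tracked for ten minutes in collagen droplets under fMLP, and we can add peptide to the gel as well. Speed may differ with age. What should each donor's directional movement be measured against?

Ask whether your candidate reference could cause the behaviour you are scoring. If it can, every estimate shrinks by its contribution. In RNA splicing assays, a supposedly neutral sequence can itself suppress a splice site, making true suppressors look inactive.

Here the obvious reference has matching fMLP in gel and medium. Neutrophils can still move slightly outward under those conditions, possibly because collagen adsorbs the peptide. Subtracting that movement could make weak responders look unresponsive and distort your age comparison.

Matching additions don't guarantee a gradient-free droplet, so reserve that condition for measuring the speed gain over peptide-free cells. For each donor, check that peptide-free outward velocity is near zero, then subtract it from the gradient value. Add a droplet with fMLP in the gel alone, where responsive cells should travel inward.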